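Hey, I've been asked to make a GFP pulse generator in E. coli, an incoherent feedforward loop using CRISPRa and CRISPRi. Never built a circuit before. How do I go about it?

Build it so that one inducible activating guide (an scRNA) turns on both GFP and a second guide that represses GFP. Fluorescence rises first, then falls as the repressor catches up. I would start with dCas9 and MCP-SoxS parts from the Carothers and Zalatan labs, many of which are on Addgene.

Express dCas9 and MCP-SoxS constitutively on a p15A plasmid, with the scRNA under aTc control. On a compatible plasmid, put GFP and the repressing guide behind separate CRISPRa promoters, keeping their target spacing exactly. Aim the repressing guide at the non-template strand early in GFP. Give both guides the same MS2 scaffold, such as b2, with enough MCP-SoxS for both, because a plain sgRNA can outcompete the scRNA for dCas9 and suppress the rise. Bound inside GFP, the guide should still repress despite recruiting SoxS. Use superfolder GFP with an ssrA degradation tag, because stable GFP hides the fall.

Build in stages: confirm activation alone, then repression alone, then combine them. Competition varies between setups, so check that activation survives adding a non-targeting guide. Dilute overnight cultures 1:100 in EZ Rich at 37 °C, add 0 to 200 ng/mL aTc in early exponential phase, and read GFP and OD every ten minutes for 12 to 16 hours. Include uninduced and non-targeting guide controls, since entering stationary phase can mimic a pulse.

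Expect a pulse lasting hours, and some tuning. If GFP never rises, the repressing guide is probably leaking, so weaken its promoter or shorten its spacer. If GFP never falls, strengthen that guide's promoter. Cloning three strengths at the outset will save you a round.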